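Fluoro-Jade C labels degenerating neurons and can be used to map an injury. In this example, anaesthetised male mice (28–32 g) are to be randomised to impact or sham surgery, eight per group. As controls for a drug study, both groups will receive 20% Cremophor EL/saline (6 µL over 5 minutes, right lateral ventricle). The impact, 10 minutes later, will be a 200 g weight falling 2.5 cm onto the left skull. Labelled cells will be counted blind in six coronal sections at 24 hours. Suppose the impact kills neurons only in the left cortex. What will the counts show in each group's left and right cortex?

Fluoro-Jade C marks dying neurons whatever killed them, so the counts could include damage from the infusion as well as the impact. Might the needle and surfactant blur the comparison? The needle crosses the right cortex along a narrow track, and the vehicle enters the cerebrospinal fluid, where it is diluted and mainly contacts the ventricular lining. Widespread cortical death is unlikely, and both groups receive the same infusion.

The impact group will therefore show many labelled neurons in the left cortex, concentrated beneath the impact site, while the sham left cortex will show almost none. Right cortical counts will be similarly low in both groups, with perhaps a few cells along the track.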